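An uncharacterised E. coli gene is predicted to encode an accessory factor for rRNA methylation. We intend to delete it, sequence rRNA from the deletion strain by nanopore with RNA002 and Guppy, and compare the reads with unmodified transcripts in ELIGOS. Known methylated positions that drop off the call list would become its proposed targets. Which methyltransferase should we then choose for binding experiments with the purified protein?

Start with how a call arises. A modified base alters the current, the basecaller makes extra errors, and ELIGOS tests for an excess over unmodified RNA. A call therefore needs both a modification and enough evidence of it, and a blank can mean that either is lacking.

The second case is real. In at least one wild-type E. coli strain, this workflow calls 23S m6A2030 but misses m6A1618, all three rRNA m5C sites and 16S m4Cm1402. Reading blanks as targets would then give even an irrelevant gene five of them. Since the pattern varies among laboratories, you must measure detectability yourself. The steps follow from that.

1. A blank is informative only where the methylated state gives a call, so process the parent identically and regard blanks as undetermined meanwhile.
2. Evidence grows with depth, so downsample each parental replicate to the deletion strain's coverage at the site, which must reach 20 reads. Run each separately against the unmodified control.
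3. The pore senses several bases at once, so inspect 10 nucleotides on each side for shifted or borrowed signals.
4. If every replicate is called and no neighbour accounts for it, the deletion's blank is a candidate loss. Anything else needs another method.

Confirm m6A by SELECT qPCR, using 100 ng of total RNA and normalising to a nearby unmodified A. A delay of one cycle or more relative to unmodified RNA indicates methylation. A1618 passes only narrowly, and neither a SELECT delay nor a near-parental error rate rules out partial loss.

Examine m5C with CHEUI, requiring a stoichiometry difference ≥ 0.1, adjusted P ≤ 0.05, native probability ≥ 0.9999 and control probability < 0.999. This recovers C967 and C1962 without identifying their chemistry. C1407 and m4Cm1402 require relaxed thresholds.

Choose a binding partner only from confirmed losses. If A2030 passes the parental test, disappears in the deletion and is confirmed by SELECT on both strains, purify RlmJ.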